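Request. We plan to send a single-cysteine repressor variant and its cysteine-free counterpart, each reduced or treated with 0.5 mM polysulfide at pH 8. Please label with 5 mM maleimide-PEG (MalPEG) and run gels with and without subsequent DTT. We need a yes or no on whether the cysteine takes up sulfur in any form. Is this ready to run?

Reply. Stray labeling of lysines is the common concern, and your cysteine-free protein covers it. I also considered whether the procedure could reshape what it reports, as reactive steps can. Sulfamide coupling in hot base, for instance, can produce unintended stereoisomers, probably through reversible proton removal. Here, labeling can turn covalent dimers into PEGylated monomers, probably by cutting a sulfur bridge, making them resemble free persulfides.

That may well happen, but both starting forms contain added sulfur, so either means yes to your question.

We'll go ahead with unboiled samples on non-reducing SDS-PAGE. Score a DTT-reversible shift that requires both polysulfide and the cysteine as support for sulfur incorporation.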